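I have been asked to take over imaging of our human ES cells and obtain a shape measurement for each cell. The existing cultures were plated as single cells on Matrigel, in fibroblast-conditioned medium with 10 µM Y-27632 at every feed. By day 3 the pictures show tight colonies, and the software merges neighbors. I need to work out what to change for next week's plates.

The usual fix is thinner seeding on Matrigel, but daughter cells would still stay together there at this dose. Y-27632 weakens junctions by blocking ROCK and lowering myosin II activity, yet surface and medium decide whether cells actually scatter.

So I will try untreated polystyrene, seeding trypsin-EDTA-dissociated cells at about 10,000/cm² with continuous 10 µM inhibitor. I must keep the conditioned medium, because in mTeSR they would fail to attach. If Matrigel proves essential, I can try 20 µM there.

I will image the dish floor on days 2–3 and split every 3–4 days. To judge separation, I will calculate the fraction of Oct3/4-positive cells with linear E-cadherin at shared borders, against colony controls. That takes about 50–100 cells in at least five areas, in three independent runs.

Solitary cells can still self-renew, but support comes from just one laboratory. I will check our line for Nanog, three-germ-layer potential and colony recovery on drug-free Matrigel.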